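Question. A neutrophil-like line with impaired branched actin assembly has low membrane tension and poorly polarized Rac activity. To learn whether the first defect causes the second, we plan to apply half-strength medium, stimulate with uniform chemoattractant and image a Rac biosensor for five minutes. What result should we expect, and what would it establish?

Model answer. The design lets a visible change, expansion, stand in for an unmeasured one, tightening. A surface with area in storage can expand without tightening, while its shape and the contents it encloses still change. Any of those changes could produce a response.

Here, a doubled volume calls for about 60% more area, and neutrophil folds hold around 100%. Probably because these folds open, tether force can stay at its low starting value. Yet mild swelling can normalize total Rac activity and partly restore polarity in such cells, something that geometry alone wouldn't predict. We may well see a rescue and wrongly credit it to tension.

Neither the swelling nor the rescue would establish that tension rose. Because results vary among laboratories, measure tether force in the same cells before and after dilution, at the imaging times, with an isotonic sham. Collect enough pairs to resolve the smallest rise that would matter. If force holds steady while polarity improves, consider curvature, cell shape and osmotic side effects. Then deform the cells by confinement in isotonic medium, which should also improve polarity if deformation is what counts.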